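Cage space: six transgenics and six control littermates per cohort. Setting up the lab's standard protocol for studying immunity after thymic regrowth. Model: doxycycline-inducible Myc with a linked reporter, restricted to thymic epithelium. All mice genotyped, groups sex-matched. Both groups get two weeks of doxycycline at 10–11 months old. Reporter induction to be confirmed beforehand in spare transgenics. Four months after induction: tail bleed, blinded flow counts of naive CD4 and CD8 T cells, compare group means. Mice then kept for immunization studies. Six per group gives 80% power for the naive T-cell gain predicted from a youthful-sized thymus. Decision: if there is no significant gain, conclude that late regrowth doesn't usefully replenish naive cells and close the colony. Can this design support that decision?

If late regrowth cannot replenish naive cells, transgenics will have enlarged thymuses but blood counts resembling those of controls. Closing the colony is justified only if other routes to those same counts can be excluded.

Doxycycline effects, sex and scoring bias are covered by treating both groups, matching and blinding. Four months allows several rounds of thymocyte development, each taking about a month, so a sustained rise in output has time to register. Chance would hide the predicted gain one time in five, which is a known cost of the chosen power.

That power, however, assumes a youthful-sized thymus, and nothing in the protocol measures size. The reporter shows that the transgene switches on in spare animals. It does not show that aged epithelium rebuilds the organ in the mice being bled. If Myc expression requires continued doxycycline, a two-week pulse could produce growth that recedes well before sampling. If induction is permanent, it could still reach too few cells in some mice. Regrowth in only three of six would halve the mean gain and inflate the variance, making a nonsignificant result likely even if every regrown thymus worked perfectly.

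Failed regrowth and unhelpful regrowth can therefore give the same result. Because the mice are kept for immunization, no dissection at the bleed will separate them, and a later one could miss transient growth.

The design cannot support closure as written. It should be run with thymus size measured by ultrasound in both groups, before induction, at about six weeks and at the bleed, against a young-adult reference. The colony should be closed on the stated grounds only if regrowth was substantial and sustained, and the confidence interval for the naive-cell gain excludes a useful increase.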